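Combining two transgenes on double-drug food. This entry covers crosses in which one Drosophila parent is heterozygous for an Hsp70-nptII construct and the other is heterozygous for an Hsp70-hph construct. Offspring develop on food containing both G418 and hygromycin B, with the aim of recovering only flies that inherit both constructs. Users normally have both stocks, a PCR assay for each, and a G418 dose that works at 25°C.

1. Schedule heat shocks for the hph construct. Give 30 minutes in a 37°C bath on days 1, 3, 5 and 7 after setup, otherwise keeping vials at 25°C. Basal Hsp70 expression that handles G418 can fail against hygromycin, killing the double carriers you want.
2. Submerge vials only three-quarters, which helps parents survive. Remove the parents after the last shock.
3. Titrate each drug, then the mixture, with and without heat. Include vehicle and use four vials per condition. Protection varies with marker and insertion site, and the evidence for hph covers only one cassette at one site.
4. Test non-carriers and both single-construct stocks alongside the cross, because all three must die on the mixture. Lowering doses simply to raise yield can let them escape.
5. Count through day 21 and divide by the vehicle yield under identical heat treatment, since heat itself can affect numbers.
6. Use the lowest fully selective doses that give about 25% relative survival, the share inheriting both constructs. Verify both by PCR. Much less suggests inadequate induction or excess drug.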